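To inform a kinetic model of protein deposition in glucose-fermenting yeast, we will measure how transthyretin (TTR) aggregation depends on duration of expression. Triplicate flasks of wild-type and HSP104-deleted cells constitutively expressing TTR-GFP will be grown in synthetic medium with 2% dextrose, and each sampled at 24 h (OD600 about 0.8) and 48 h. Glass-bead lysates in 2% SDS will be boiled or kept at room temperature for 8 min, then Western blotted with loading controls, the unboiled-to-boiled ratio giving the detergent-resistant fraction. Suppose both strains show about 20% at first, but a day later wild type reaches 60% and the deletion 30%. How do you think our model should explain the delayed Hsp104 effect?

The obvious reading is that aggregates form independently of Hsp104 at first, and that Hsp104 later accelerates deposition by fragmenting them into new seeds. A model could represent that as a lag followed by autocatalytic growth.

However, the cultures change between samples. At OD600 0.8 they are still fermenting, but another day allows them to exhaust 2% glucose and pass the diauxic shift. Division slows sharply, so aggregates are no longer diluted by growth, while Hsp104 is strongly induced and protein synthesis and turnover change. These shifts could produce the whole pattern without any intrinsic delay. Also, with constitutive expression, flask age is not duration of expression, since the cells already made TTR at inoculation.

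The data would therefore support an Hsp104 effect in glucose-depleted cells, but not a lag term for fermenting yeast. Use an inducible promoter that works in glucose, keep cultures exponential by dilution, and sample several times after induction. Calculate the resistant fraction as one minus the unboiled-to-boiled monomer ratio, and fit a delay only if it persists.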